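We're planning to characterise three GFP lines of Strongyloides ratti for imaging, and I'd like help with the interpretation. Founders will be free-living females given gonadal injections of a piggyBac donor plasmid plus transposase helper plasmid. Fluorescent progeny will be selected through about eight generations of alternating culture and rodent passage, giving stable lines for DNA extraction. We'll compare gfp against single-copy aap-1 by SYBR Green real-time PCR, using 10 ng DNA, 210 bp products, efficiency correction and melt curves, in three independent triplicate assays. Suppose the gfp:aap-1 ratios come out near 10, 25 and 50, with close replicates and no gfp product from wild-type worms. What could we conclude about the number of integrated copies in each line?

The PCR counts gfp templates wherever they sit, so I have to consider whether some remain in extrachromosomal arrays. Injected DNA can form these, and to change the broad result they would need to supply a substantial share of the signal after eight generations. In Strongyloides, however, non-integrated transgenes are typically expressed in the F1 and then silenced, and they are inherited unreliably. Repeated selection for fluorescence through rodent passage therefore favours integrated copies while doing nothing to maintain arrays. As a rough illustration, 50% transmission per generation would leave under 1% of worms carrying one. A residual array isn't strictly excluded, but it is unlikely to explain these ratios.

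I also wonder about amplification bias. Matched product lengths, efficiency correction, melt curves and negative wild-type DNA deal with the main sources. A small remaining efficiency error could shift the absolute estimates by roughly tens of percent, but would act similarly across lines and preserve their ranking.

I would conclude that the lines carry approximately 10, 25 and 50 integrated gfp copies per haploid genome equivalent, a fivefold range. With two aap-1 copies per diploid nucleus, that corresponds to about 20, 50 and 100 per nucleus. These are population averages, since insertions may still be segregating, and they needn't equal the number of distinct insertion sites or predict brightness. Junction mapping would locate the sites if that became useful, but the planned assay is a reasonable estimate of copy number.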